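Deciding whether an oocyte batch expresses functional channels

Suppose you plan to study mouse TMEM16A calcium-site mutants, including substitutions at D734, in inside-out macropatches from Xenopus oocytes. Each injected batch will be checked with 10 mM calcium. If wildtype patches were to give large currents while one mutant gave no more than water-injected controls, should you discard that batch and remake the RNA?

Keep the batch for now, because good expression can give that reading. In inside-out patches from HEK 293 cells at +60 mV, D734R is unresponsive to 10 mM calcium but is readily opened by millimolar cadmium, which is about a thousandfold the weaker activator on wildtype. Whether this carries over to oocytes is unproven, so treat cadmium as the first thing to try and validate it there.

Mix 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2, with no EGTA or other chelator. Apply it to the cytoplasmic surface at +60 mV, first confirming that it opens expressed wildtype channels. Then test the mutant and check washout.

Oocytes have their own TMEM16A, so give water-injected controls the same solution and count only current clearly above theirs. If that background obscures the answer, or the mutant stays silent, absence of channels has not been shown, and you should retest in HEK 293 cells. If cadmium gives a reversible current well above background, keep the RNA and continue recording.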